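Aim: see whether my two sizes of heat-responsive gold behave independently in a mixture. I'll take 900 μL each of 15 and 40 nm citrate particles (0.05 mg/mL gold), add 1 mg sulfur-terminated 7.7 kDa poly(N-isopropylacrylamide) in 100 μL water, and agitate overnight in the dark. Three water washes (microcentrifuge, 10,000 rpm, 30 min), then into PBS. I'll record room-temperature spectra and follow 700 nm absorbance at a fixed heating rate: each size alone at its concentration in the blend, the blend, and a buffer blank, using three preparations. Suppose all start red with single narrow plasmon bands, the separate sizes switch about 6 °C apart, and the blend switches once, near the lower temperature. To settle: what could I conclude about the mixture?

Your 700 nm signal responds to plasmon coupling and scattering as particles cluster. If the sizes ignored each other, the blend would follow the sum of their separate traces, with two steps about 6 °C apart.

The main way to lose a step without any interaction is optical. The 40 nm particles may give much more signal, while polymer shells keep the small cores weakly coupled. However, you measure each size at its concentration in the blend, and both give visible transitions. Absorbances should add at this dilution, so summing the blank-subtracted, unnormalised traces shows how large the missing step should be.

Clumping or core growth during preparation is a lesser worry. Substantial clumping would broaden the bands or add a red shoulder, which your spectra exclude. There is essentially no gold salt to feed growth, and any subtle change is shared by the blend and its controls. Free polymer could also cloud or bridge the particles, but three washes at roughly tenfold or more each leave about a microgram per millilitre at most, too little to mimic the transition through its own turbidity.

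You could conclude that the two sizes do not behave independently, given a blend that lacks the second step in the summed trace. Most likely, the earlier-switching particles become sticky and recruit the others below their usual switching temperature, forming mixed aggregates. Absorbance supports that explanation indirectly, and showing both sizes within the same clusters would take imaging of material captured between the two temperatures.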